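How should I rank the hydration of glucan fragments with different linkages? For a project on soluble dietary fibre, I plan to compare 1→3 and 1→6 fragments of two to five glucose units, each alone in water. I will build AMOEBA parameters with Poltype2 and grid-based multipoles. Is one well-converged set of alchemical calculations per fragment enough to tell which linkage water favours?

A single set could pass off a parameter choice as a property of the linkage. Poltype2 normally reduces hydroxyl oxygen quadrupoles to 70%. For glucose built your way, hydration then falls at least 4 kcal/mol or so short of the widely quoted, though uncertain, −25.5 kcal/mol. Keeping 100% closes most of that gap and is the choice for dilute glucose.

In 1→4 glucose chains the effect accumulates, with full quadrupoles adding around 3 kcal/mol of favourable hydration per extra residue. They also increase internal hydrogen bonding and restrict the conformations. Whether your linkages behave similarly has to be tested.

Prepare two files per fragment, identical except for factors of 0.7 and 1.0 on those quadrupoles. Calculate hydration with both, including β-glucose as a control. Then compare with independent data for your linkages, such as solution thermodynamics or NMR couplings. Allow for both failing, as they do for α1→4 glycosidic torsions. If you later exceed 0.5 mol/kg, test against measured diffusion too, because full quadrupoles aggravate the sluggishness of concentrated glucose.

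For now, run both versions, choose by the independent data, and call any ranking that flips unresolved unless those data settle it.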